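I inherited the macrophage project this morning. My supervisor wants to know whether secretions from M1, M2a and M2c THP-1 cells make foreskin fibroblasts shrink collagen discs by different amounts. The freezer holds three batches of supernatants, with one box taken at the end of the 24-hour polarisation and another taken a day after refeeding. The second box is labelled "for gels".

That label worries me. Refeeding removed LPS/IFN-γ, but probably took the early M1 TNF-α, IL-1β and IL-18 too, so I could get three matching curves from different subsets. The first box still contains the stimulants, which affect shrinkage themselves. I'll assay both boxes. If the burst is missing from the second, I'll recreate the first box's mean secreted concentrations with recombinant proteins, leaving the stimulants out. Each recreation plus its stimulants, aged a day without cells, should shrink discs like the original supernatant. Once that holds, I can compare the recreations alone.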